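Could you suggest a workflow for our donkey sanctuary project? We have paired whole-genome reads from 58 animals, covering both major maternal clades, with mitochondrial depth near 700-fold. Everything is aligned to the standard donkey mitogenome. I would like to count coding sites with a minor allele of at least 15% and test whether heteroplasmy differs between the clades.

Realign each donkey to a complete mitogenome from its own clade before counting or excluding anything. A shared reference can substantially inflate mixed calls in the more distant clade, even with your depth, your cutoff and strict mapping quality.

Assign clades from a coding-region tree, and pick a clean reference near each clade's root. The effect may vary by pipeline, so run all animals against each reference separately with unchanged settings. Higher counts on the opposite clade's sequence, in both directions, indicate bias. Test your hypothesis using only the clade-matched counts.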